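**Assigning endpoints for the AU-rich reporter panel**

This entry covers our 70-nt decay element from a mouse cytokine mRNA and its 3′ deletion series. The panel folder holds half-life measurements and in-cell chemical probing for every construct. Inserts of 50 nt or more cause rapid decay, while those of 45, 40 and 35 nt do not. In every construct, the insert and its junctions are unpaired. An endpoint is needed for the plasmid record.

The customary rule places the boundary at the last active deletion before function is lost. Its weakness appears in folded elements, where a leftover piece of a dispensable domain may pair with the core and silence several constructs in a row. Such elements need cuts beyond the whole domain to see whether activity returns. Our probing shows neither a domain in the parent nor new pairing in the deletions, so the customary rule applies.

1. Convert half-lives to decay rates by dividing ln 2 by each, so that larger values mean greater activity.
2. Calculate (construct − empty reporter)/(full length − empty reporter). This discounts decay that occurs without the element.
3. Confirm the active and inactive calls against the spread of the controls, so that noise does not decide the endpoint.
4. Record 50 as the 3′ endpoint, because it is the shortest reproducibly active insert. The true edge lies between 45 and 50 in this reporter.
5. Proceed to the 5′ end. There is no partly removed structure for additional 3′ cuts to clear.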